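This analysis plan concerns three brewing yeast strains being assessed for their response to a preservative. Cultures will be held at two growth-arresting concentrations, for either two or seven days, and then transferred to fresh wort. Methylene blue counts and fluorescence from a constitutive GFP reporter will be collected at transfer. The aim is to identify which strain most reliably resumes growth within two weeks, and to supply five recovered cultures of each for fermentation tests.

**Primary outcome.** Strains will be ranked by the fraction of cultures that regrow by day 14. Stain and GFP readings will be secondary, because arrested cells can pass both tests without being able to bud again. A few competent cells can also restore an apparently dead culture, so the best-staining strain could recover least often.

**Step 1.** We will pilot twelve independent cultures for every strain, concentration and duration. Controls without preservative will undergo the same handling, and uninoculated wort will reveal contamination.

**Step 2.** At transfer, we will wash the cells and record absolute numbers of unstained cells per culture. Ratios to each strain's control could conceal baseline differences.

**Step 3.** We will inspect cultures at least weekly. A positive must show increasing cell numbers by day 14 and grow again on passage. If the controls fail to grow, we will investigate and repeat the run.

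**Step 4.** For each condition, we will estimate p as positives divided by cultures started, with a 95% Clopper–Pearson interval. Schedules will not be pooled merely because they stain alike. Where staining and regrowth disagree, regrowth will determine the conclusion, and rankings too uncertain to call will be reported as unresolved.

**Step 5.** The supply run will use the smallest n satisfying P[Binomial(n, p) ≥ 5] ≥ 0.90. For illustration, p = 0.9 requires seven cultures, whereas p = 0.25 requires 30. Simply starting 5/p cultures would fall short roughly four times in ten at the lower rate. We will repeat the calculation at the interval's lower limit to assess our risk.

**Step 6.** Negative cultures will be kept until day 42. Late recoveries will be listed separately, and the remainder will be reported as not regrown by that day, with no claim of sterility.

**Limits.** We do not know whether staining misleads for this preservative, and we will borrow no recovery rates from other organisms. Plotting regrown fractions against stain counts will provide that check.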